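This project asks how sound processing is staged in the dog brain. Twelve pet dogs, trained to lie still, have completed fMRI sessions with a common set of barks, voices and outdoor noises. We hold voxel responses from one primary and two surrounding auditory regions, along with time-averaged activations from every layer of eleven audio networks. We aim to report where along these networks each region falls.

We will assign layers by both regression and representational similarity analysis (RSA), and rest our conclusion on what they share. Regression can discount irrelevant units and RSA cannot, so each may give a repeatable but different answer. Resampling dogs under one metric would hide that uncertainty.

1. Regression will use cross-validated ridge fits, taking the median best layer over each dog's regional voxels.
2. RSA will select the layer whose stimulus dissimilarities, defined as one minus Pearson correlation, have the highest Spearman correlation with the region's.
3. For networks outpredicting a filterbank baseline, we will average depth, (index − 1)/(number of layers − 1), over dogs.
4. The decisive check compares the between-metric correlation of depths, across network-region pairs, with each metric's correlation between two groups of six dogs. Poor replication indicates noise. Good replication with much weaker cross-metric agreement indicates a disagreement that further recruitment is unlikely to resolve. We must measure this because the evidence for it comes from human listeners.
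5. Under each metric, paired signed-rank tests across networks will assess regional ordering, which should vanish when weights are permuted within layers.

Disputed layers will carry their metric's name, and we may claim only an ordering.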